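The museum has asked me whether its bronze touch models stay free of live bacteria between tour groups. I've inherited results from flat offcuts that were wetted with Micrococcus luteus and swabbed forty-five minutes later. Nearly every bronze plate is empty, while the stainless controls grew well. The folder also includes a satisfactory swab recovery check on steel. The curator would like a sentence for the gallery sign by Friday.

I can't call the bronze bacteria-free yet. Copper-injured cells probably die during swabbing and elution but recover when pressed onto gel, so contact plates could show 100–1,000 times more colonies. Good recovery from steel wouldn't reveal that loss.

I'll try both methods on separate, equal patches of both metals under matched conditions. For each metal I'll subtract mean log10 swab counts from mean log10 contact counts, then see how far bronze's gap exceeds steel's. Blank bronze swabs make that a minimum. Evidence for this organism and alloy is thin, so I'm measuring first.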